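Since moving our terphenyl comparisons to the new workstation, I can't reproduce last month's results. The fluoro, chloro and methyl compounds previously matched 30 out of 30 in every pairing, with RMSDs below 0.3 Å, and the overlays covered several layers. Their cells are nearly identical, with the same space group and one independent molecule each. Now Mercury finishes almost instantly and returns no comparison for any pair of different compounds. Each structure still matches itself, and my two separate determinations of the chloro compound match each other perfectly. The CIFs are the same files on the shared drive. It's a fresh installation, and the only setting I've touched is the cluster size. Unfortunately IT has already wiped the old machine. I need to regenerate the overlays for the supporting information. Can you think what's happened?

The fresh installation has almost certainly left "Allow molecular differences" switched off, so Mercury only compares chemically identical molecules. That explains why your two chloro determinations still match.

1. Tick that option in Crystal Packing Similarity.
2. Also set it to ignore hydrogen positions and each atom's hydrogen and bond counts, so the methyl group doesn't obstruct matching.
3. Keep the cluster at 30, start with the default tolerances of 20% and 20°, and test fluoro against chloro before the methyl pairs.

You should recover 30 out of 30. If matches are partial, check that inversion is allowed and try 25% and 25°. RMSDs can shift with the atoms matched, so quote the new values with the new overlays, and record the version and settings in the supporting information.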